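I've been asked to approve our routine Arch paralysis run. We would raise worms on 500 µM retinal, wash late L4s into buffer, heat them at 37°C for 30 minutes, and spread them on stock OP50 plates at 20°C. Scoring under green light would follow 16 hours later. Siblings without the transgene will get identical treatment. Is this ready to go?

The obvious objection is that heat alone might make worms sluggish, but the heated siblings will reveal that.

What bothers me is that one step cuts off a supply at the very moment another starts a slow demand for it. This only works if the store outlasts the delay, and a long period of stocking up doesn't guarantee that it will.

Our wash ends retinal feeding, and the heat starts Arch production. Judging from behaviour, free retinal probably falls too low in about 6 hours. At that point Arch can paralyse hardly any worms even with retinal, and it needs about 12 hours for its full effect. So I'd get essentially no paralysis at 16 hours, and I might discard a good line as a dud.

I won't approve it as written, because the worms must be eating retinal while they have Arch to load. I'll replace the stock plates with ones seeded with bacteria containing 500 µM retinal, and keep them dark at 20°C until scoring. If anyone needs the animals on plain food afterwards, I'll have them wait until 24 hours after induction, when the loaded protein should stay usable for another day.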